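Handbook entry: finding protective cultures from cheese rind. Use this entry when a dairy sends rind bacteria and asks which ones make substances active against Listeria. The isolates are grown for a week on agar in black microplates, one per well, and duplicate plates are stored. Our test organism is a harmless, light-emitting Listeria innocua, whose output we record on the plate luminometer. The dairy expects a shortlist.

1. Suspend exponentially growing reporter in broth at 5 × 10^5 CFU/mL and add 100 µL per well. Avoid agar overlays, where poorly diffusing compounds can spare a luminous ring at the wall. The instrument sums that light, making a good producer look inactive.
2. Include reporter-free blanks, reporter-only wells, known nonproducers and a known hydrophobic-antibiotic producer. Broth's advantage varies with the reporter and is unproven for this one, so check that these controls classify correctly and image a plate for rings.
3. Incubate triplicates humidified at 30°C. Read at 24 hours, then at 48 to catch slower producers.
4. Shortlist only wells at or below the blank mean plus four blank standard deviations. Rind bacteria can dim the reporter simply by competing, so a looser cutoff mostly adds false positives.
5. Measure the pH of dark wells, because strong acid, around pH 3, can mimic production.
6. Confirm candidates from the stored duplicates by inhibition zones or extracts in broth. Darkness neither proves killing nor ranks potency.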